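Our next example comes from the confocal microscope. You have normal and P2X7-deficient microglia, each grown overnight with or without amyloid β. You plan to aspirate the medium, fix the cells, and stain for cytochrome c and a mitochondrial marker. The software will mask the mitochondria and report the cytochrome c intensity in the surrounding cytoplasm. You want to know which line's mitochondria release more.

Measure inside the mask instead. Microglia appear to export released cytochrome c in microvesicles, with loading dependent on P2X7, so the line releasing more can have the dimmer cytoplasm. Divide mitochondrial cytochrome c intensity by a marker that treatment leaves unchanged, and call that m. Compare percentage losses, 100 × (1 − m_treated/m_untreated), using each line's own control. Evidence for this export is limited, so check it yourself. Save the medium, clear the cells, pellet vesicles at 10,000 × g and blot their cytochrome c, even when LDH leakage is low.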